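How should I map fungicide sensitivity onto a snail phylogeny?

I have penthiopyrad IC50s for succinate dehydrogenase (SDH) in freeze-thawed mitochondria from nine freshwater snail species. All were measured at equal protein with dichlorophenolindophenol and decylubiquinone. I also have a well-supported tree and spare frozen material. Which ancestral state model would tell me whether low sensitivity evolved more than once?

Remeasure before modelling. Added decylubiquinone competes with penthiopyrad, inflating IC50s by an uncertain factor that can vary among species, so your tree could map assay bias. Add no quinone, and titrate succinate:cytochrome c reductase at 550 nm, with cyanide present and antimycin absent. Match samples by uninhibited SDH activity, which affects IC50 and can differ at equal protein. Then repeat in every species with 20 mM glycerol-3-phosphate, which bypasses SDH but shares endogenous quinone and complex III. Map a value as SDH sensitivity only when that control IC50 is much higher, typically over tenfold.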